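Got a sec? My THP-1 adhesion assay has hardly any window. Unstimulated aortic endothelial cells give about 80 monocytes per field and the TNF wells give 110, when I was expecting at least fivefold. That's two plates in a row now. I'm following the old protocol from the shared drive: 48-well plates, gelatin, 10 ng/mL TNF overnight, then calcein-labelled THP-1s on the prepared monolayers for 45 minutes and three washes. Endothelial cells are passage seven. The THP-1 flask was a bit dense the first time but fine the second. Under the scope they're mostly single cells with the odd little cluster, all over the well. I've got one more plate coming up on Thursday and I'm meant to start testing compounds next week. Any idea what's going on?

My best bet is weak TNF, especially if the stock is as old as the protocol. Use a fresh vial, reconstituted with carrier protein and frozen in single-use aliquots. Next is the endothelium: by passage seven, aortic cells can be stickier at rest and less responsive, so use passage three to five if available. Third is background from incomplete washing or gaps exposing gelatin. THP-1 density is unlikely to explain both plates.

On Thursday, compare untreated, old TNF and fresh TNF in triplicate, at 10 ng/mL overnight, with younger cells alongside if ready. Check confluence, add THP-1s for 30 minutes, and photograph after three and five gentle washes with warm medium containing calcium and magnesium. Include gelatin-only wells, and stain spare monolayers for VCAM-1 or ICAM-1.

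If fresh TNF restores the window, you're done. Poor marker induction with both stocks, or strong resting VCAM-1, points to the endothelium. Good induction with a window that opens on washing means background. If induction is good but binding stays flat, thaw new THP-1s.

Look before adding monocytes, too, because overnight TNF usually elongates responsive cells. I'd thaw an early endothelial vial today and hold the compounds until you get at least threefold reproducibly.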